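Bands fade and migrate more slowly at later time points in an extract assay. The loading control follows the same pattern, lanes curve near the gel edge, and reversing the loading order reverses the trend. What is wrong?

This is a gel artefact. The trend follows lane position rather than incubation time, and the loading control shares it, so these gels aren't evidence of degradation or modification. The curved lanes suggest uneven running, and I'd check these causes in order:

- The inner chamber may be leaking, or the current may be uneven across the gel. Reseat the gel against the gasket, fill the inner chamber alone and watch the level for ten minutes. Check the electrode wire for breaks or deposits, and use fresh running buffer.
- The gel may have polymerised unevenly or leaked beside a spacer. Look for a sloping interface or ragged wells, and recast with fresh APS and well-mixed solution, allowing at least 30 minutes to set.
- Salt, overloading or empty neighbouring wells may be distorting the outer lanes. Load equal volumes, with no more than about 0.5 to 1 µl of extract per minigel lane, and fill unused wells with 1× sample buffer.
- The gel may be heating unevenly, especially if the dye front smiles. Run at about 100 V with the outer tank well filled.

The quickest test is to load one sample across every lane, on both your usual gel and a precast or borrowed one. If only yours misbehaves, blame the casting. If both do, try another tank, then a smaller load.

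Distorted bands can look fainter simply because they spread, so compare their total signal. If that really falls and this is a western, stain the membrane with Ponceau and the transferred gel with Coomassie. Protein left behind on the faint side means uneven transfer, often from worn sponges. For an autoradiograph, check that the dried gel lies flat against the screen.

You can probably rerun your remaining samples without repeating the assay. Use the central lanes and scramble the time points, so that any leftover gradient can't pass for kinetics.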